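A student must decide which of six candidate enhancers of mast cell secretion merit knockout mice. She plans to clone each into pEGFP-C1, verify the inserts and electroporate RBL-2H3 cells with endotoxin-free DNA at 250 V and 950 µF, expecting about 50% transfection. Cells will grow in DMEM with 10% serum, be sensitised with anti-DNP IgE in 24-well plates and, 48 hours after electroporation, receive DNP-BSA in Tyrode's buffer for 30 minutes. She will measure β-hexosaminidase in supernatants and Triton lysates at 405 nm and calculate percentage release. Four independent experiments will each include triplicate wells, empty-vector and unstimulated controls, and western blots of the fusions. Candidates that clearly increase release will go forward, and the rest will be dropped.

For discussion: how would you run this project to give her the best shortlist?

The costly mistake here is dropping a real enhancer, so I would start with what a negative result would mean. Percentage release corrects for cell number, unstimulated wells reveal leakage, and the empty vector covers the general effects of electroporation and GFP. Two days is a reasonable recovery period, and the stimulation conditions are conventional.

However, the enzyme comes from every cell in the well, while only some carry the candidate. At 50% transfection, a protein that raises release from 30% to 40% would give a reading of 35%. That might be detectable, but it assumes that every construct behaves like the empty vector. Larger or mildly toxic fusions often express in far fewer cells than GFP alone, and those cells may be lost or outgrown by 48 hours. With 10% expressing, the same enhancer would give 31%. The ranking could therefore reflect delivery and survival as much as secretion. Western blots would not settle this, because a few bright cells and many dim ones can produce the same band.

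The tag could also affect candidates unequally. This vector puts GFP at the amino terminus, which many cytosolic proteins tolerate, but which can disrupt a signal peptide or prevent myristoylation despite a convincing blot. Finally, overexpression may do nothing when the native protein is already abundant. That limits what a negative says about a knockout, although it remains reasonable to prioritise positives.

I am fairly confident that the bulk assay alone risks discarding good candidates, so I would make two changes. First, base the shortlist on flow cytometry of surface CD63 in live cells after the same stimulation, comparing GFP-positive with GFP-negative cells in each well, and with empty-vector cells of similar brightness. Keep β-hexosaminidase as supporting evidence, and regard constructs with too few expressing cells as untested. Second, inspect the six sequences before cloning and move the tag only where an amino-terminal targeting signal requires it.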